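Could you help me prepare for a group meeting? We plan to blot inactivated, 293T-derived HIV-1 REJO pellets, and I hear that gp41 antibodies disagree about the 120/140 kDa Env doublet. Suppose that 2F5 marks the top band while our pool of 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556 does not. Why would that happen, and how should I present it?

That is indeed how this material behaves. The pool reacts strongly with free gp41 and misses the doublet, whereas 2F5 detects free gp41 and, faintly, the top band. The cause is unresolved, so do not present a mechanism as fact. The top band likely contains gp160, though it could be mainly a gp120 glycoform with a little precursor. Run 2F5 at 2 µg/ml in parallel with the pool and show both membranes. Tell the group that precursor is probably present, and leave "all gp120" off the slide.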